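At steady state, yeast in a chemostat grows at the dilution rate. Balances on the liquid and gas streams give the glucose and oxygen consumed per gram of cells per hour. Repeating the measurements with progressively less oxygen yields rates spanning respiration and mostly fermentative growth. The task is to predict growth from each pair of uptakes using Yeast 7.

Oxygen uptake caps respiration, so surplus glucose yields only fermentation's modest ATP. Any spurious energy source therefore matters most at high glucose-to-oxygen ratios, and fixing uptakes cannot close an internal route. Yeast 7's loop through unsupported mitochondrial aspartate transport probably acts as such a source. Hence, fix both uptakes and also bound that reaction, r_1117, at (0, 0) before maximizing growth. Furthermore, a loop needed for optimal growth must survive minimizing total absolute flux at that growth. Trace any remaining high-ratio excess in this minimized solution before changing ATP maintenance, which burdens every condition.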